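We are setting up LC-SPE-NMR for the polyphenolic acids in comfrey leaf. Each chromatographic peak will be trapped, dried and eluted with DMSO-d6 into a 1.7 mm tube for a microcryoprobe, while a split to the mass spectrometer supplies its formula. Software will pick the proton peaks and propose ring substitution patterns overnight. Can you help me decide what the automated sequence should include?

Put a hydrogen check between peak picking and structure proposal. Have the software calculate the deficit as formula hydrogens minus OH and COOH hydrogens minus observed C–H protons, and hold any sample with a positive result.

Otherwise it will fill each apparently vacant ring position with a substituent. That can go wrong with salvianolic acid O, whose DMSO-d6 spectrum lacks an aromatic proton and an oxymethine proton. Adding D2O makes both visible as broad singlets. Applying this to comfrey acids is an extrapolation, but it gives you a sensible first move for held samples.

Add a little D2O directly to each held tube. A few microlitres is the ordinary dose, and I would start lower in so small a volume. Mix, and repeat the original parameter set. Inspect the overlay yourself, because a peak picker tuned for sharp lines can reject the very signals you want. Integrate any broad newcomers and recalculate the deficit.

Let samples with no deficit run through to ring assignment overnight, and queue the others for D2O in the morning.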